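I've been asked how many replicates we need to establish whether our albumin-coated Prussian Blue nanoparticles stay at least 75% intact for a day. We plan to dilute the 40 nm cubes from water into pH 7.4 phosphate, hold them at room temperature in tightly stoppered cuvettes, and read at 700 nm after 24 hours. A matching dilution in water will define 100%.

Evaporation is the obvious overnight worry, but the stoppers take care of it. What bothers me is that we would call all missing signal destruction, although sample and reference sit in different surroundings. A loss found by difference collects everything that lowers the reading. Sludge tests have this trouble: dissolved carbon can disappear without microbes consuming it, probably by sticking to solids, and it still gets counted as biodegraded.

What else removes colour here? These particles are known to respond to pH itself. On reaching 7.4, their band blue-shifts and drops about a fifth within seconds, and acid restores it, so this isn't decomposition. A batch that is really 85% intact would read about 68%. More replicates would only make me surer of a false failure.

So I'll fix the reference before choosing a number. I'll blank on phosphate, mix each replicate into that buffer at assay temperature, and read within a minute. Its 24-hour absorbance gets divided by that first reading, at the same wavelength and with the pH checked. I'll size the experiment from the scatter in a few such ratios, each using its own freshly mixed buffer reading as 100%.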